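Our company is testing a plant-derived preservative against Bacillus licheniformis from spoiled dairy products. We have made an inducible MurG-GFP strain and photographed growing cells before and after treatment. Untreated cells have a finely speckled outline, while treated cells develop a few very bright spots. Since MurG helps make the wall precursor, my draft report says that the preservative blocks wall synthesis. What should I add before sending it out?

A report based on those spots could call a depolarizing agent a wall inhibitor. In Bacillus subtilis, both make large MurG foci. MurG follows fluid membrane domains, and depolarization appears to gather some of these into patches without releasing the protein.

What separates the responses is the fluorescence outside the spots. Small membrane foci survive valinomycin, disappear with vancomycin, and give way to cytosolic signal with nisin. These qualitative patterns rest on one drug per class in another species, so first check them in your strain.

Run all three drugs beside the preservative at doses that slow growth by 50–70% without lysis. Valinomycin needs high potassium, so start with 300 mM KCl and include a matching control. Treat at an OD600 near 0.3, image at 10 and 30 minutes, and exclude phase-pale cells. Record large foci, small foci and cytosolic signal separately.

Base the report's mechanism on more specific tests. Use DiSC3(5) together with GFP-MinD for depolarization, and check whether unclustered, membrane-bound GFP-MreB stops moving over 30 seconds for wall synthesis arrest.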